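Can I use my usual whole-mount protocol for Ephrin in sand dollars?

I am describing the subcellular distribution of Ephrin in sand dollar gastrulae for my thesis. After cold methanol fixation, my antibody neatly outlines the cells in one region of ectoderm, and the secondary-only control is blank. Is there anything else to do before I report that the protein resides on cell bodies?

Best answer: Neat outlines can be what remains after fixation destroys cytonemes. In sea urchins, these fine basal projections hold most Ephrin signal, and both methanol and ordinary formaldehyde lose them. Fixing for 20 minutes in PEM-buffered formaldehyde keeps them.

Remove the seawater and try 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ (pH 6.8), a generic starting recipe. The evidence comes from one species, so compare it against your current fixation, looking for Ephrin threads beneath the ectoderm. Confirm with phalloidin that threads in the PEM sample contain actin.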